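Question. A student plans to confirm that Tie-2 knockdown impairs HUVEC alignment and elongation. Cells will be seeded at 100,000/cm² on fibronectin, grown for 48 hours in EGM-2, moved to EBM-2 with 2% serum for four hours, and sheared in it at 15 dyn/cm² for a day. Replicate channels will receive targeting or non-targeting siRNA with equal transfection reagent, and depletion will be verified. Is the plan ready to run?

Model answer. Transfection stress could alter cell shape, but the non-targeting group undergoes the same handling and accounts for it.

The plan also tests a protein's necessity in just one medium, inherited from routine culture. That can mislead when cells need the protein in some surroundings and cope without it in others. VEGFR2 behaves this way, for unknown reasons: its knockdown suppresses HUVEC alignment and elongation in M199, yet spares them in EBM-2 with 2% serum, where shear still phosphorylates it.

For the choice between these media to hide a phenotype, however, the requirement must differ between them. The student's target is Tie-2, which is required in both, so no second medium is needed. The plan can run as written. The student should fit ellipses to over 500 VE-cadherin outlines across at least five fields per channel, and expect rounder, less aligned cells after knockdown.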